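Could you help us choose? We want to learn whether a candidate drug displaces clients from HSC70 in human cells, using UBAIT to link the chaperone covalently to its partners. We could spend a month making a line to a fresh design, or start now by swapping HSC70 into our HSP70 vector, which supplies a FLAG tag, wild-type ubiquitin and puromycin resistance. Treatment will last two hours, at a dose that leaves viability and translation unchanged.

Most people would ask whether sick cells will distort the comparison, but your short, well-tolerated treatment largely answers that.

What catches my eye is that the shortcut moves a biologically active tag onto a new protein on the strength of its record with a relative. Such a tag meets whatever machinery its host visits. It can be harmless on one host and yet condemn another that regularly calls on the cell's disposal system.

HSC70 is that kind of host, since it helps hand clients over for destruction. Lysine 48 of its fused ubiquitin probably seeds chains that send the bait to the proteasome with its partners attached. Your vehicle samples would then have almost no clients for the drug to displace. Treated and untreated cells would look alike, and you might drop a compound that works.

Take the month, and design the new fusion with K48R ubiquitin. Although the two chaperones are 85% identical, HSP70 tolerates the wild-type form, whereas HSC70 can go from over a thousand significant partners to practically none. The evidence is limited to one cell line, but that is too large a loss to gamble on.

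Make a matching inactive fusion without ubiquitin's final two glycines (ΔGG), plus a ubiquitin-only control. Check by blot that only the active bait, and not ΔGG, forms a conjugate ladder. Then allow about twelve active and twelve ΔGG denaturing purifications per condition, and require HOP, HIP and HSP90 in the vehicle list before interpreting any drug effect.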